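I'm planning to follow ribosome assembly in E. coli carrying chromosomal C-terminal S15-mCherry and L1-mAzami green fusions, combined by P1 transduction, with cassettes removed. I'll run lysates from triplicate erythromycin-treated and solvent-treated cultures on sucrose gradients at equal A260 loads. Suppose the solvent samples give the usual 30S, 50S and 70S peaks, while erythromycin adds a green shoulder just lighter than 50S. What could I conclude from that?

The obvious reading is that erythromycin makes incomplete large subunits accumulate, since green tracks L1 and the particles sediment just short of 50S. Could the bulky tags be disrupting assembly themselves? If they were responsible, the solvent cultures should show the shoulder too, because they carry the same fusions. Instead, they give normal subunit and 70S peaks at the same load, so any tag burden is too mild to explain the difference. With the shoulder appearing across your triplicates, the first reading holds: erythromycin disturbs 50S assembly, directly or through inhibited protein synthesis, leaving L1-containing particles that are most likely stalled precursors.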